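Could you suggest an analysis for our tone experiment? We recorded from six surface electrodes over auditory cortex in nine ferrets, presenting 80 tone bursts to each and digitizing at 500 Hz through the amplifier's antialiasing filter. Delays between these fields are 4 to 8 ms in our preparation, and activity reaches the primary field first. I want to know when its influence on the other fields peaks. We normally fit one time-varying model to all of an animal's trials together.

Data like yours arise because each tone sends activity along much the same pathways, so each electrode's voltage depends partly on the recent past of the others. The trials are repeated views of one changing set of connections, which a General Linear Kalman Filter can track by fitting them jointly.

Joint fitting gets into trouble at around 1000 Hz and above with customary adaptation constants. Many lags and rapid updates let it follow noise and miss the driver, so trials are better fitted separately. You recorded at 500 Hz, however, and a few lags cover your known delays. Keep your usual joint fit, whose quicker adaptation suits a question about timing.

1. Set the order to 0.008 s × 500 Hz, or four lags.
2. Start both adaptation constants, for noise covariance updating and coefficient drift, at 0.02. Fit each ferret's 80 trials together.
3. Transform the lag matrices A_r into A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/500).
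4. Calculate squared partial directed coherence from j to k as |A_kj|² / Σ_m |A_km|², and average it over your frequency band.
5. Sum each electrode's influence on the other five, and read off when the primary field's outflow peaks.
6. At that peak, subtract the runner-up's outflow and bootstrap the difference across ferrets. The 95% interval should lie above zero. Small prediction errors cannot replace this check.
7. Confirm that the latency is physiologically sensible and that expected targets receive more influence than equally distant control electrodes.

These settings rest on limited evidence, so repeat the analysis with three and five lags and with constants up to 0.05. Report the peak time along with how far it moves across those runs.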